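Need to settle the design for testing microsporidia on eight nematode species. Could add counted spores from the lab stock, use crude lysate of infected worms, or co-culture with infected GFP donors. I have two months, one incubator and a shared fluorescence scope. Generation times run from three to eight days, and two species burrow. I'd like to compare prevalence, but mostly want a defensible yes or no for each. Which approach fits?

Use counted spores, but purify them from live infected cultures on the day of exposure. Spores stored at -80°C may fail in a barely susceptible species while still infecting your known host, giving a false no. How often this happens is uncertain, so accept positives from frozen stock but repeat its negatives with fresh spores. Fresh lysate is a reasonable fallback, provided you filter and count it. Save co-culture for testing transmission, since its dose is uncontrolled.

Spend two weeks expanding cultures, including infected ones, and finding a dose that infects about 90% of your known host. Then expose young larvae of each species, ideally two strains each, to that dose and ten times it, at one temperature all tolerate. Time the larvae for purification day and split one new preparation across all species per run, so prevalence is comparable. Include the known host and unexposed controls in each of three independent runs, which leaves time for one repeat.

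Spread spores and food over the whole plate, and use 3 to 4% agar for all species to discourage burrowing. Fluorescent beads in the mix will confirm that they fed.

Fix samples at about two and five days, adding day ten for slow species, and score them in batches when the scope is free. Use rRNA FISH for replicating stages and a chitin stain such as Direct Yellow 96 for new spores. Take prevalence from the early sample, before secondary spread.

Call a species a host when new spores form inside its cells, since spores in the gut lumen only show ingestion, and record replication without spores separately. Zero infected among 100 worms puts prevalence below about 3% for that inoculum under those conditions, so report it as no infection detected.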